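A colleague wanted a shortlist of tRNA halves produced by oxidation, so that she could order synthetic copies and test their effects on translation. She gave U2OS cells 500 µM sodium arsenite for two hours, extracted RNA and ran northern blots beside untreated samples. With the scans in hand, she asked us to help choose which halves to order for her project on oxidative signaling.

The order should wait, because these blots cannot show that oxidation made the halves. Arsenite-induced cleavage persists in the presence of the antioxidant N-acetylcysteine (NAC). Build the shortlist with menadione, whose effect NAC abolishes.

The amount of halves depends on two events. Angiogenin and related RNases must leave their inhibitor, RNH1. Halves then build up further if oxidation inhibits RTCB, a ligase that probably repairs nicked tRNAs. Menadione causes both events. Arsenite detectably causes only the release, and hydrogen peroxide only the ligase inhibition, so switching to peroxide would leave her with few halves or none.

She should repeat the experiment as follows.

1. Expose U2OS cells to 100 µM menadione for 2 hours, then extract RNA. Adding arsenite will not raise the yield.
2. In parallel, prepare cultures with vehicle, 5 mM NAC, and menadione plus NAC.
3. Probe northern blots for the 5′ halves of tRNA-Gly-GCC and initiator tRNA-Met, then for her other candidates.
4. Reprobe for precursor tRNA-Tyr fragments, which collect when RTCB cannot join the exons.
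5. Verify release by expressing C-terminally His-tagged angiogenin for 48 hours, treating the cells and immunoprecipitating the tag from cytoplasmic lysate. Blot for both proteins, looking for less RNH1 per recovered angiogenin.
6. Repeat the rescue with a non-thiol antioxidant, since NAC can react with menadione itself.
7. Order the halves that menadione induces and both antioxidants suppress.

This advice rests on single doses in one cell line, and findings differ between laboratories, so she should also test arsenite with and without NAC in her own cultures. Resistance to NAC does not rule out every redox mechanism. Nor should she call the shortlisted halves angiogenin products without a knockout or knockdown, because related RNases also make them.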